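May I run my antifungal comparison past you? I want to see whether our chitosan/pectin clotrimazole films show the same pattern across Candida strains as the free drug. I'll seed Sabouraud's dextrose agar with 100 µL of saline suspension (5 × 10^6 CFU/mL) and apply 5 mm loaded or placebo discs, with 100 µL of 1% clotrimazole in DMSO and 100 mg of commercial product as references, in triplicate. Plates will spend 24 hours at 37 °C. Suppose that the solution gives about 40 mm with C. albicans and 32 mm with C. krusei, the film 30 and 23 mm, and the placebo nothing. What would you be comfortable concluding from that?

The first issue is how much drug each source supplies. The solution contains 1 mg of clotrimazole, whereas a 5 mm film disc weighs perhaps a few milligrams and probably carries tens to hundreds of micrograms. A 30 mm zone in agar 4 mm deep occupies about 3 mL, so reaching inhibitory concentrations of roughly 0.1–1 µg/mL takes only micrograms. Neither source is likely to run out. Clotrimazole is also soluble in water only to around a few micrograms per millilitre or less, so much of the reference dose will precipitate. Zone size therefore reflects dissolution, source area and diffusion as well as susceptibility. This prevents reading 30 against 40 mm as 75% potency, but it applies to both strains and should preserve their order.

DMSO might enlarge the reference zones. However, 100 µL spread through the roughly 3–5 mL beneath them averages 2–3%, with less at the edge, while strong inhibition generally needs several percent or more. It could inhibit near the application point and help carry the drug, but is unlikely to set boundaries 16–20 mm away. The film also gives the same order without that solvent dose.

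Timing could matter if release were slower than lawn formation. About 5 × 10^5 cells per plate establish a lawn over roughly 10–20 hours, while a thin hydrophilic film wets within minutes and a small molecule diffuses about a centimetre in that growth period. Zones of 23–30 mm show that enough drug escapes in time.

The supported conclusion is that the films release active clotrimazole and reproduce the free drug's pattern, with the C. albicans strain more inhibited than the C. krusei strain, by 7 mm for the film and 8 mm for the solution. The inactive placebo attributes the zones to the drug. This holds for the two strains tested, without establishing equal potency or clinical susceptibility.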